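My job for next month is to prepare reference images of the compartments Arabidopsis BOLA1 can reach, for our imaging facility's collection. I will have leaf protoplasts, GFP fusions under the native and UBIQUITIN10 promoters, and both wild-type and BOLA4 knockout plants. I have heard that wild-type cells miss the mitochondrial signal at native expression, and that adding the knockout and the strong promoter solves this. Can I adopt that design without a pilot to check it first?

Yes, I can, for this protein in these cells. Native-promoter BOLA1-GFP shows only plastids in wild-type leaf protoplasts, even at saturating laser power. Knocking out BOLA4 reveals mitochondria, and so does a strong promoter in wild type. Neither image tells me the normal distribution, so the captions must state the conditions.

I will book the full session, with the native-promoter fusion in both genotypes at matched settings and the UBIQUITIN10 fusion in wild type. I will include tagged BOLA4 and dye-only controls, and label every picture with its promoter and genotype.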